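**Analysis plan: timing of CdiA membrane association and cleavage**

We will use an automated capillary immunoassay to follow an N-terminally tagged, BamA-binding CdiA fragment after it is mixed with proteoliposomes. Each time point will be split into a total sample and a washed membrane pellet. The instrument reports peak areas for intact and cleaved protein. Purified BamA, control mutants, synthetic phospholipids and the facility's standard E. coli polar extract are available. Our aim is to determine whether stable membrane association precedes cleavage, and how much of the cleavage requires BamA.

**Primary condition.** All main estimates will come from DMPC vesicles. Polar extract is expected to yield no cleavage peak, and a different detector cannot recover a product that never forms. Extract does support barrel folding by BamA, but CdiA seems to need BamA only for docking before inserting itself. Productive lipids appear confined to saturated C10–C14 phosphatidylcholines, with DMPC the most effective. We accept its modest receptor-independent background because a more restrictive lipid could remove the signal as well.

**Preparation.** Each independent batch will be made from 40 µl of sonicated aqueous DMPC (20 mg/ml) and 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, containing 0.03% dodecyl maltoside. Following five minutes on ice, it will be diluted with 8 ml of detergent-free buffer, chilled for 30 minutes and centrifuged for two hours at about 250,000 × g. Pellets will be resuspended in 200 µl and briefly sonicated to translucency. Every batch will have a protein-free partner.

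**Sampling.** CdiA, newly diluted from urea to 1 µM, will be incubated with about 2.5 µM reconstituted BamA and sampled across four hours. Temperature will be held at 25 °C and logged, as DMPC melts about one degree lower. Membrane samples will be pelleted and washed with carbonate.

**Calculations.** Cleavage is the cleaved peak area divided by the sum of cleaved and intact areas in the total sample. The BamA contribution is that fraction minus the paired empty-vesicle fraction. Association is the tagged signal in the washed pellet divided by that in an equivalent total sample. We will compare the two time courses, anticipating that association is largely complete within half an hour while cleavage continues.

**Checks.** Final cleavage should be roughly seven tenths or more with BamA and about one tenth without. The receptor-binding mutant should approach background, and the cleavage-site mutant should show no product.

**Scope.** These expectations derive from one construct, so we will verify them on the first batch. Other temperatures or blends may rank differently, and no conclusion will extend to membranes containing lipopolysaccharide.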